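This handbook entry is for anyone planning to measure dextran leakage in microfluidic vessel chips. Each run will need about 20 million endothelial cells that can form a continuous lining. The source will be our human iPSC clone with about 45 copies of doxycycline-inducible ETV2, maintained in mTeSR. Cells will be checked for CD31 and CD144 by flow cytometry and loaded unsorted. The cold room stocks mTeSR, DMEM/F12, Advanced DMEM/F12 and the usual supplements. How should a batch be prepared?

The choice that matters most is to use plain DMEM/F12 during the three days of doxycycline. It gives over 95% CD31+CD144+ cells, compared with roughly 80% in mTeSR and as little as 30% in LaSR, which is made from Advanced DMEM/F12. With a mixed population, a leaky chip could simply reflect nonendothelial cells in the wall.

1. **Start six days before loading.** Seed four Matrigel-coated wells of a six-well plate at 2 million single cells per well, in mTeSR with 10 µM Y-27632. This density should make them nearly confluent by the next day, as the procedure requires.
2. **Rinse after 24 hours.** This clears away the seeding medium.
3. **Add plain DMEM/F12 with 1 µg/mL doxycycline.** Add no serum, growth factors or insulin. Insulin reduces purity, and Advanced DMEM/F12 already contains it, even though it is sold as a basal medium. To be safe, keep ITS and standard B-27 out as well.
4. **Replace the medium daily.** Cell numbers normally decline at this stage, so carry on without enriching the feed. Step 6 restores the numbers.
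5. **Harvest with Accutase at 72 hours.** Record both the live count and the double-positive fraction. Their product is the number of endothelial progenitors available, which a percentage alone cannot tell you.
6. **Expand on collagen IV.** Plate about 30,000 cells/cm² in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, and feed the following day. Choose this over EGM2, which gives lower purity and yield. The restriction on B-27 applies only to induction.
7. **Collect after two days of expansion.** Purity should be near 99%, with about four cells per starting stem cell. Four wells should therefore give around 30 million, which leaves a margin for handling losses. Stain a sample, count the rest and load the chips.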